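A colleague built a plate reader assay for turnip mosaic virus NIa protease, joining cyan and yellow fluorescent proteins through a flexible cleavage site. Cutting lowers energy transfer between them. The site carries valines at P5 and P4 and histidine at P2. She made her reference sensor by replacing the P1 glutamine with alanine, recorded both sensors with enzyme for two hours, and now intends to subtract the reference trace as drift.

The subtraction should wait, because this reference could be a substrate. Read its linker with the cut one residue earlier. The former P5 valine occupies P4, histidine occupies P1, and the introduced alanine supplies a favorable P1′. NIa occasionally accepts such an unusual P1. Any resulting cleavage would be subtracted as drift, making the enzyme appear slower.

She should inspect the mutant from P8 to P3′ at offsets of one and two residues on each side. Any offset combining a P4 valine with alanine, glycine, serine or threonine at P1′ is suspect. Since the upstream one fits, she should build a reference with alanines at both P2 and P1, then inspect that linker for new matches.

This fix rests on a single protein and an inferred cut position, so her sensors need their own check. She should incubate all three with active and inactive enzyme, then blot the endpoint samples using a distinct tag at each end. A sensor is fit to measure drift only if it produces no protease-dependent fragments.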